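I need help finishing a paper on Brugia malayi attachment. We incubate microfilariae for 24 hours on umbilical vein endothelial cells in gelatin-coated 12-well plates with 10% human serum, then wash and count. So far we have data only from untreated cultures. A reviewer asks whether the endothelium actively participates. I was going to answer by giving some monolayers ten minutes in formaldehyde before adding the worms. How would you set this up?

Each count arises from worms meeting a surface, helped by serum and possibly by the cells' own work. Your control must remove that work while preserving the surface. Formaldehyde can increase adherence tenfold or more, whereas unfixed, azide-treated cells tend to bind about as many worms as live ones. The evidence is limited and laboratories differ, so compare both yourself.

1. Make the inactive arm by treating confluent cells with sodium azide for two hours at 37°C. Wash five times with warm phosphate-buffered saline.

2. Titrate to the lowest dose that stops metabolic activity without opening gaps. Blocking respiration normally takes millimolar concentrations.

3. Measure metabolism and coverage in sister wells after washing and at 24 hours. This check matters most, because cells can recover from azide and falsely suggest that activity is dispensable. Confirm normal worm motility to check for carryover.

4. Run live, azide-treated and gelatin-only wells together. Gelatin-only counts should stay low, since sticking there suggests damaged worms.

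5. Use identical serum throughout. Complement C3 promotes attachment, and heat inactivation lowers it.

6. Label any fixed wells as a surface modification. Pilot the inoculum so that live counts exceed background while fixed wells remain countable, with many worms unbound.

7. Set an equivalence margin beforehand, and choose the number of independent experiments, n, around the azide comparison. For each, calculate d = ln(azide count/live count). Exponentiate mean(d) ± t × SD(d)/√n, using n − 1 degrees of freedom, for a 90% interval.

If that interval lies inside your margin, tell the reviewer that ongoing endothelial metabolism is unnecessary. A nonsignificant difference alone cannot support this. Reduced binding with intact cells and worms suggests a role for activity, while a rise only in fixed wells points to fixation chemistry.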